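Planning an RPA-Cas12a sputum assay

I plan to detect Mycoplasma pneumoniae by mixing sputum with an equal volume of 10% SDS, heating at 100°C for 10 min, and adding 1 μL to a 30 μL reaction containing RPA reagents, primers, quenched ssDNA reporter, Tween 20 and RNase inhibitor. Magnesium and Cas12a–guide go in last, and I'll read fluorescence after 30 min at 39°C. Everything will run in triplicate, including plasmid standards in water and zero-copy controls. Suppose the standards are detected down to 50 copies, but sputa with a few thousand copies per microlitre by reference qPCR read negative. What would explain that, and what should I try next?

I'll follow the target first. A few thousand copies per microlitre, halved by the lysis solution, puts roughly 1,000 to 2,000 copies into the reaction, some 20 to 40 times the demonstrated limit. Could they be left behind in unlysed cells or mucus? I would need to lose about 95% or more. Mycoplasma has no cell wall, hot SDS should lyse it readily, and short DNA targets survive ten minutes of boiling, so that seems unlikely.

What travels with the DNA? The lysate is 5% SDS, and a thirtyfold dilution leaves about 0.17%, or 6 mM. Boiling doesn't remove it, and that is enough to denature many proteins, putting the recombinase, polymerase and Cas12a all at risk. Tween 20 can sequester SDS in mixed micelles, but it generally needs to be in substantial excess, roughly percent levels here. A customary 0.1% would probably fall short. The water standards never encounter this detergent.

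Sputum also contributes mucins and host DNA, which can inhibit RPA. After heating and a sixtyfold overall dilution, these could still cost sensitivity, especially in purulent samples, but I find them less convincing than SDS as the cause of uniformly negative results.

My leading explanation is therefore false negatives from lysate carryover, chiefly SDS, with the target present but unamplified. I would put about 1,000 plasmid copies into reactions receiving 1 μL of water, heated 5% SDS or processed negative sputum. Failure with SDS alone would show that the detergent is sufficient, while failure only with sputum would implicate the matrix. Then I would retest the positives after column or magnetic-bead cleanup, which should address both. For an extraction-free version, I would try DTT liquefaction and heating without SDS, or much less SDS with titrated Tween. Finally, I would add an internal amplification control and redetermine the detection limit in sputum carried through the whole procedure.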